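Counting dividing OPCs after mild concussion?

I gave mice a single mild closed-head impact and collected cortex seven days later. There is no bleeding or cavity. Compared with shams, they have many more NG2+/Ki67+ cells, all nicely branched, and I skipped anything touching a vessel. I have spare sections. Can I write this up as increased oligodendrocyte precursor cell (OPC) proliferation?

Best answer: Dividing microglia can label for NG2 and keep their branches, even where tissue looks undamaged. Skipping vessels only removes pericytes. If the impact makes microglia divide, your increase may be inflated.

Stain spare sections from both groups for Ki67, NG2 and Iba1 together. In confocal stacks, check which markers surround each Ki67+ nucleus. Call every Iba1+ cell a microglial cell or macrophage, and keep only nonvascular NG2+/Iba1− cells as presumptive OPCs. The evidence comes from irradiated rats, so measure the overlap in each of your own groups.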